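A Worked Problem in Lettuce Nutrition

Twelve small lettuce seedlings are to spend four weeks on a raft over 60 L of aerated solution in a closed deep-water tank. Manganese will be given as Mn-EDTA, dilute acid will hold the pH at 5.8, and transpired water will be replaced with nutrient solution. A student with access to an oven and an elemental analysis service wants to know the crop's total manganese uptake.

The answer must come from the plants. In this kind of lettuce culture, about half the added manganese is missing from both tissue and solution at harvest, so the fall in the tank's supply overstates uptake about twofold.

First, measure manganese and potassium in the starting, refill and final solutions, recording all volumes. For each element, depletion is the initial amount plus all additions, counting any in the acid, less the final amount.

Second, dry a few entire plants at 80 °C to constant mass. Weigh and analyze young leaves, mature leaves, roots and other parts separately, together with a reference material of known composition. Mature leaves can carry two to six times the manganese concentration of young ones, and published values vary too widely to borrow.

Third, sum dry mass times concentration across the parts and scale to twelve plants. This is the uptake. Larger transplants would require subtracting their initial content.

Finally, compare the totals. Within about 10%, depletion is an acceptable estimate under these conditions. If both elements deviate, review volumes and drying. If only manganese is low, report the tissue total and describe the balance as unaccounted for. Repeat whenever crop, growth stage or system changes. Lacking tissue data, quote depletion as an upper bound with no fixed deduction, since other systems show gaps from none to over half.

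A student may ask, "How far can I trust this, and what if the numbers still don't add up?"

The tissue total is a direct measurement, dependable when the plants are representative, every part is included and the reference reads correctly. It will not locate the missing manganese. For that, first try analyzing an acidified solution sample and an acid rinse of the tank, though neither is assured of finding it. If both reveal nothing, leave the remainder unassigned and report the tissue total as uptake.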